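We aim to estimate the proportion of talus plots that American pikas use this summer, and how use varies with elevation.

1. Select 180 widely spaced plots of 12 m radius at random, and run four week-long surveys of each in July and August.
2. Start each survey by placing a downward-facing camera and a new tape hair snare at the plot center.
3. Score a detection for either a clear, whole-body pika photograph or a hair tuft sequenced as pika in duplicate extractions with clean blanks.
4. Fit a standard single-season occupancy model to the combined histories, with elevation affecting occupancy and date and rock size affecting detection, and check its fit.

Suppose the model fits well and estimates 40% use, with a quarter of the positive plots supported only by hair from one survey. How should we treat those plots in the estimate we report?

A plot supported by one hair sample matters because the model treats every detection as true, so I want to know whether that hair could be there without a pika having visited this summer. Pika sign can outlast its maker, and pellets or old haypiles may persist in talus for years. Here, though, the tape is new at each survey, which ties the deposit to that week. A loose old hair might blow onto it, but a tuft is much harder to explain that way, especially across a quarter of the positive plots.

Could it be another animal, or contamination? Woodrats, chipmunks and marmots may brush the tape, but sequencing separates them from pikas. Duplicate extractions with clean blanks make laboratory contamination an unlikely explanation too.

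I next wonder why the camera at the same spot would have missed the visitor. A downward-facing camera covers little ground, and a quick animal moving between rocks can easily leave hair without giving a clear, whole-body picture. The two devices need not be independent, either, because they are merged into one result per survey. The visitor might have been a dispersing juvenile, which would trouble me if the aim were to count resident territories. But the stated aim is use, and the wide spacing makes it unlikely that one animal accounts for several plots.

That leaves the number of plots detected only once. If weekly detection were around one half, about 27% of the plots detected at all in four surveys would be detected exactly once. The actual rate may differ, and only some single detections would be hair, but a quarter is not surprising in itself. Those histories help the model estimate how often pikas are missed. Erasing them would be expected to inflate detection and understate use, and could distort the elevation trend. Date and rock size already cover the obvious sources of uneven detection, and the fit gives no sign of trouble.

I am confident that these plots should count as detections like any others. Keep them in, and report the 40% as estimated summer use, with its confidence interval and the fitted relationship to elevation.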